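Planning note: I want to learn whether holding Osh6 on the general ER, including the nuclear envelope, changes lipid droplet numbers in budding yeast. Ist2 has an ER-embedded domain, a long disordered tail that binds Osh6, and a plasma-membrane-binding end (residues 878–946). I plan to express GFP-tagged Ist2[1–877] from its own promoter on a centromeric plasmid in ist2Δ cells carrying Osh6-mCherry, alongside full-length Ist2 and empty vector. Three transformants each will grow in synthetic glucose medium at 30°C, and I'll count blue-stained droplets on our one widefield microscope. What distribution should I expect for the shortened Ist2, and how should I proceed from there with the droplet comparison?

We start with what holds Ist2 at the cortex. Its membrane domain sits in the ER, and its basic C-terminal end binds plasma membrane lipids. On paper, deleting that end would simply free the protein to roam the ER, and our plan contains no hint of trouble. What we could not work out from these facts, but is suggested by a small amount of experimental evidence, is that the tagged 1–877 fragment can localize improperly and seemingly aggregate in ist2Δ cells, even on a low-copy plasmid with its own promoter. Those are our conditions. Why it happens is unsettled, and not every lab gets the same result, so we should put our transformants under the widefield next to full-length Ist2 and see whether the GFP forms clumps or a clean nuclear ring.

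We should plan on the clumps. If they appear, neither full-length Ist2 nor empty vector would let us attribute a droplet difference to Osh6 on the general ER, since we may never have put it there.

So we hold the droplet counts and try attaching Ist2's short Osh6-binding segment to another ER protein, using the unmodified carrier for comparison. That is only a proposal, and we count droplets after seeing that it really draws Osh6-mCherry onto the nuclear envelope.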